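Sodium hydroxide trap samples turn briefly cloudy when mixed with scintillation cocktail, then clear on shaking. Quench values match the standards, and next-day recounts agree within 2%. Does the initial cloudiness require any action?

No, you can carry on and use the counts. Brief cloudiness is normal when aqueous sodium hydroxide first meets the cocktail, because the surfactants need mixing to disperse it into a clear microemulsion. Your matching quench values indicate that counting efficiency is as expected, and agreement within 2% the next day argues against meaningful chemiluminescence, phase separation or loss of label.

Keep the same hydroxide concentration and ratio of sample to cocktail, cap promptly, and shake for about ten seconds until clear. Make up the blanks with the same amount of hydroxide, and keep your usual wait before counting. There is no need to recount every batch.

You would only need to act if vials stayed hazy or formed two layers at the counter's temperature, which is most likely after moving to a larger or more concentrated trap sample. In that case, add more cocktail or count a smaller aliquot. Before making such a change, leave a nonradioactive mock sample in a clear glass vial beside the counter overnight, since a thin bottom layer is easy to miss in plastic.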